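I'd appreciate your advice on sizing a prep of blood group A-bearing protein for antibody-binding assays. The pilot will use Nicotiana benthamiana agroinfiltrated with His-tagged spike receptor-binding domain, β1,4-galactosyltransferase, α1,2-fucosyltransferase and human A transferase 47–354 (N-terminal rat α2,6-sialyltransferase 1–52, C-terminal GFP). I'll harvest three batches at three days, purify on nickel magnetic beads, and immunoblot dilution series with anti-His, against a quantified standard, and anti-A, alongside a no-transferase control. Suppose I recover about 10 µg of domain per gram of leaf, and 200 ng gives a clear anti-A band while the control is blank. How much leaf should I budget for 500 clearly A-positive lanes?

Five hundred lanes at 200 ng each need 100 µg of domain, and at 10 µg per gram that comes to 10 g of leaf.

I do wonder how much of the domain actually carries A, since three enzymes must act in sequence and conversion is probably incomplete. But would that alter the sum? Your 200 ng is total domain measured by anti-His, and that amount already gives a clear anti-A band, so partial conversion is built into the figure. The blank control ties the signal to the added transferase activity. Purification losses are also counted, because 10 µg per gram is what you recovered.

Scaling should then be roughly proportional, provided you keep the same infiltration mix and three-day harvest and increase the beads along with the extract. Pooling and aliquoting the prep will keep the lanes consistent, and about 50% extra is a reasonable allowance for batch variation and handling.

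The calculated need is 10 g, so I'd budget about 15 g of infiltrated leaf.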